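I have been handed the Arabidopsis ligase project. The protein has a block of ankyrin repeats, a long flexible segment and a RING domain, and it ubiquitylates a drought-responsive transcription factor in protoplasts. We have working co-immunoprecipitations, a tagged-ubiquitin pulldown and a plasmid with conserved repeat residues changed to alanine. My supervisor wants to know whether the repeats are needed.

These bands arise from the whole protein's behaviour, so mangled repeats could suppress them even if the ligase needs no repeats. I will therefore remove the entire block at its predicted edges, keeping the flexible segment because it might help bind substrate. I'll compare binding and ubiquitylation with wild type, empty vector and a dead RING. If both persist at similar expression, the repeats are dispensable in these protoplasts, regardless of the alanine plasmid. If either vanishes, I need other endpoints and a folding check before concluding anything.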